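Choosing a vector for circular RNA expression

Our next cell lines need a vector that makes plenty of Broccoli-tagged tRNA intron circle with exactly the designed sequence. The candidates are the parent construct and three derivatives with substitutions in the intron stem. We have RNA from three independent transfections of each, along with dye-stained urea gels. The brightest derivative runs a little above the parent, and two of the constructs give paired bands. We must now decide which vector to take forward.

Do not reject a vector for its band position. A small circle can stay partly folded in urea, so a few substitutions may slow it without altering the splice junction. Paired bands can also share one junction. Choosing by mobility could cost you the best vector.

1. Write out each expected circle, assuming the usual cuts. Include the intronic substitutions, because they remain in the product and may affect its fold.
2. Reverse transcribe each RNA and amplify with divergent primers, which face away from each other on the linear intron. Products spaced by one circle length support circularity, since the enzyme can copy around a circle repeatedly.
3. Sequence the junctions and align each to its own precursor. This step decides which vectors qualify. Added exon bases or missing intron bases reveal altered boundaries, whereas matching junctions argue against them. For paired bands, read several clones or each excised band, because bulk reads can hide a minor product.
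4. Calculate circle signal / (circle signal + precursor signal) within each lane, for every transfection. Compare both bands with a loading control too, since precursor decay raises this fraction without giving more circle.
5. Run precursors transcribed in vitro, staining first with aptamer dye and then for total RNA. A dye-to-total ratio below the parent's suggests aptamer misfolding, which would distort your ranking.
6. Choose the vector with the best normalized circle yield among those with correct junctions, because the cell lines need both accuracy and abundance.

Until sequences arrive, record the shift as having an undetermined cause. If junctions match, record that no splice-site change was detected, with conformation or modification as leading but unproven explanations. Little is known about how common or large these shifts are, and some mutations do move cuts, so check every shifted candidate.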